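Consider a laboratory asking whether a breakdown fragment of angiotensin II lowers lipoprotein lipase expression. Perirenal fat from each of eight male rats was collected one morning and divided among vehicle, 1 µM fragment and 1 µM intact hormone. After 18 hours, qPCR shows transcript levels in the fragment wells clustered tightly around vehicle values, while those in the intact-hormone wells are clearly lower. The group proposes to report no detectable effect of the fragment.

Flat results arise either because a compound does little or because the tissue cannot respond. With angiotensin II, the latter can happen when perirenal fat comes from fasted rats, or from fed rats at lights-on or mid-dark. Here the intact hormone lowered the transcript in fat from the same animals, so the tissue was responsive.

The ordinary reading therefore holds. Calculate each rat's fragment-minus-vehicle difference in reference-normalized Ct, give the mean with its confidence interval, and report no detectable suppression at this concentration and duration.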